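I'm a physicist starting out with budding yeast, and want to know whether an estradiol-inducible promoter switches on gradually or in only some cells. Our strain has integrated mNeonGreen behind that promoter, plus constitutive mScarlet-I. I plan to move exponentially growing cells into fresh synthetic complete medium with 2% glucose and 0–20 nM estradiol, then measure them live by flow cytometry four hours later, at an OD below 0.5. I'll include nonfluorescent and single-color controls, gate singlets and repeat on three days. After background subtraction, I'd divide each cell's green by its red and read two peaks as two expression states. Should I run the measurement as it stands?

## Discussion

The issue is whether anything in this procedure could create two peaks from one population, or merge two real ones. Cell size and budding are the obvious candidates, since larger cells contain more fluorescent protein and a singlet gate still admits budded cells. Both colors scale roughly with size, however, so the ratio removes much of that variation. Integration also avoids the copy number differences that plasmids introduce.

Division can misbehave when the denominator approaches zero, but constitutive mScarlet-I should lie well above background, and the nonfluorescent control will show whether it does. The single-color controls handle spectral spillover. Uninduced cells will scatter around zero green after subtraction, which is ordinary measurement noise.

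Timing could matter if fluorescence lagged far behind expression. Four hours is long compared with mNeonGreen maturation, and the red protein should already be near its steady level. The green signal may still be rising, so the result describes induction at four hours, which suits the question. In fresh 2% glucose below an OD of 0.5, starvation and oxygen shortage are unlikely to split a normally shaken culture. Some estradiol-responsive activators slow growth at strong induction, but over this short exposure and modest dose range that is more likely to shift a peak than to create one.

A single peak moving with dose would thus indicate a graded response, while low and high peaks exchanging cells as dose rises, reproducibly over three days, would indicate two expression states. The design is very likely to distinguish these outcomes, and the measurement should be run as it stands.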